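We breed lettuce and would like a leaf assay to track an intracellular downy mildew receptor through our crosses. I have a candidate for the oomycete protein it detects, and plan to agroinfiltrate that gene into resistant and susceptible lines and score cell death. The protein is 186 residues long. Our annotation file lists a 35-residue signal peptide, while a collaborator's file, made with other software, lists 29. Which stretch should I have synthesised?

Have the whole spliced coding sequence made, including its stop codon, and derive shorter forms by PCR. Your predictions disagree, and one is unusually long. Cutting even a few residues too far can destroy recognition, making resistant lettuce appear to lack the receptor. Leaving the signal peptide on works for some effectors but fails for others.

Prepare the intact gene plus deletions of 20, 25, 29 and 35 residues. For these deletions, add a start codon ahead of coding nucleotides 61, 76, 88 and 106, respectively. If you can afford only two constructs, choose the intact gene and the 25-residue deletion.

Using one vector backbone, infiltrate every form into lines with and without the receptor, and include a pair known to trigger cell death. Look for a form that repeatedly gives necrosis only when the receptor is present, and use it on your crosses. Silent forms do not cancel that result.

This advice comes from a small amount of rust work, so your own comparison must establish what suits this oomycete protein.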